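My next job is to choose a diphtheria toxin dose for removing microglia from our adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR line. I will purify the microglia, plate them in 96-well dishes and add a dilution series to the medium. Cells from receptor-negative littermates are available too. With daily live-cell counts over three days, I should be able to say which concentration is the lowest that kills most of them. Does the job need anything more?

With this line, raising the dose until microglia disappear causes trouble when the toxin goes into the whole animal. An intraperitoneal 50 ng already depletes lung interstitial macrophages without reducing microglia, and 500 ng reduces both, plus some lung monocytes. For that experiment I would count lung cells at 24 hours and try a 50 ng comparison, unproven though that control is.

Here, however, the cells are purified before they ever meet the toxin. No other population is exposed, so target loss is the right thing to titrate against.

I will plate both genotypes at equal density and give them the same dilution series, with replicate wells and vehicle controls. For each day, I will divide the live count in treated wells by the count in vehicle wells of the same genotype. The receptor-negative cells will reveal any nonspecific toxicity. After repeating this with independent preparations, I will take the lowest concentration that kills most receptor-bearing microglia and leaves the littermate cells healthy.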